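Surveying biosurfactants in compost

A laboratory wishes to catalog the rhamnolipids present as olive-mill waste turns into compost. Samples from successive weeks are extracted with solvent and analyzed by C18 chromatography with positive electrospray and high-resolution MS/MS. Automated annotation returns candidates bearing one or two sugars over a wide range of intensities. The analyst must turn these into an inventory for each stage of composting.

Begin by overlaying the extracted ion chromatograms of every two candidates that have identical chains and differ by one rhamnosyl residue, 146.0579 Da. For the C12-C12 sodium adducts, plot m/z 583.3817 and 729.4396. Enter both in the inventory only when each has its own peak, normally with the di-rhamnolipid first.

Retention matters because the source can apparently turn a little mono-rhamnolipid into di-rhamnolipid ions, probably by attaching rhamnose released from other molecules. Such ions pass formula checks, can lose sugar in MS/MS and can join molecular networks. Accepting them could as much as double the inventory.

Next, treat each pair with a common apex and shape as one compound. If the lighter ion dominates and the heavier has no peak elsewhere, provisionally choose the mono-rhamnolipid. Automatically taking the heavier ion as the parent risks deleting the real constituent. Confidence grows if the pattern recurs across congeners and survives a second separation.

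Then verify the direction, since authentic di-rhamnolipids can lose rhamnose. Compare retention with standards of both classes, and check whether pure mono-rhamnolipid at a comparable concentration yields the heavier ion. If the gradient cannot resolve the standards, coelution tells you nothing. Alternatively, purify the peak for HSQC, where one rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm, although traces may escape detection. These checks are needed because sugar addition is thinly documented and has no established intensity cutoff. A disproportionate fall in the heavier ion on dilution is merely supportive. Reduced cone voltage may preserve either kind of ion.

Finally, assign chains from the accepted compound's MS/MS spectrum. A terminal saturated C10 unit leaves as 170.131 Da and a C12 unit as 198.162 Da, with the other chain found by difference. Report congeners as putative without a standard or NMR, and list their coeluting partners separately as probable source artifacts.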